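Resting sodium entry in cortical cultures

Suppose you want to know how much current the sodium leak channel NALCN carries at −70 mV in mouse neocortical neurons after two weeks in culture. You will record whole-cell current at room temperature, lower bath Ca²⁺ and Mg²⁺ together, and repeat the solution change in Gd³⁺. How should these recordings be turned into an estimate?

Here the Gd³⁺-sensitive response reverses near −60 mV, possibly because outward current masks NALCN, so a small resting response need not mean little NALCN. In 1 µM TTX, step between −100 and −50 mV. Calculate D(V), the low-minus-normal divalent difference minus that same difference in Gd³⁺. Reversal well below 0 mV indicates a mixture, so scale by driving force: 0.7 × D(−100). This assumes pure, ohmic NALCN reversing at 0 mV and could err either way. Confirm NALCN genetically, and report the estimate only if D(V)/V plateaus at the most negative steps without inward current decaying.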